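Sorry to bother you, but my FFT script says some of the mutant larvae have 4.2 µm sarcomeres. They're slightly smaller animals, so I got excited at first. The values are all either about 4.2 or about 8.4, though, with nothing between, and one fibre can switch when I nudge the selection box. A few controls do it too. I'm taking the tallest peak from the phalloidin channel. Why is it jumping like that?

Your script is almost certainly switching between the true repeat and its second harmonic. About 8.4 µm is a normal sarcomere length for Drosophila larval body-wall muscle, and 4.2 µm is exactly half of it. Since a single fibre can give both, and controls do it too, those values aren't evidence of shorter sarcomeres.

Phalloidin staining isn't a smooth sine wave, so its FFT has peaks at the sarcomere frequency and at multiples of it. The second peak can be especially strong when each sarcomere shows two bright actin bands. If the two peaks are similar in height, nudging the box is enough to change which one wins.

To confirm this, take a fibre that switches and plot its spectrum for both box positions. You should see peaks near 0.12 and 0.24 cycles per µm trading places. Then draw a line profile along the fibre and check that the full pattern repeats about every 8.4 µm, remembering that neighbouring bright bands may belong to the same sarcomere.

The simplest fix is to search only for periods of roughly 6 to 12 µm, flagging any fibre without a clear peak there for inspection so that you don't hide really short or contracted sarcomeres. Keep the box aligned with the fibre and covering about ten sarcomeres or more, subtract the mean intensity, and apply a Hann window. Rerun every image with the same settings instead of just doubling the low values, and check a handful by hand. If some remain ambiguous, use autocorrelation, or stain a Z-disc marker such as α-actinin, which gives one line per sarcomere to count.

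The mutants could still have a smaller, real difference. To see it, zero-pad the profile or interpolate the peak, since coarse FFT bins can make different lengths look identical. Then compare the same muscle and segment in larvae of matched stage and size, using one average per animal. Smaller larvae can have slightly shorter sarcomeres from size alone. That may not hold in every stock, so plot sarcomere length against fibre length and compare genotypes where their fibre lengths overlap.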